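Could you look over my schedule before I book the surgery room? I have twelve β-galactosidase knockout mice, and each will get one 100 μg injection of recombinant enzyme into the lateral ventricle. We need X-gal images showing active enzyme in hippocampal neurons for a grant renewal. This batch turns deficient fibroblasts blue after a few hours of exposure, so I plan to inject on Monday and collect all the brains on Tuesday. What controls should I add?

Before adding controls, move your main collection to Wednesday, a full 48 hours after injection. On Tuesday you should expect blue mainly around vessels, even if delivery is working. Your fibroblasts sit directly in enzyme solution, so they cannot tell you how long neurons within tissue take to accumulate it. Neither can the rapid turnover of cerebrospinal fluid or early detection in bulk brain.

Here is the plan I would follow.

1. Collect eight mice on Wednesday. Two days is the earliest interval known to give neuronal staining.

2. Collect the other four on Thursday or Friday, at 72 to 96 hours. That window is an extrapolation to cover slower arrival. Tuesday deserves animals only if you also want to study onset or the route of spread.

3. Check what waiting costs. The fraction of internalized activity left after time t is 2^(−t/H), where H is the intracellular half-life. With the fibroblast value of about nine days, you keep roughly 86% after two days and 73% after four. Neurons may differ, but you probably lose little, whereas going early could lose you the whole figure.

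4. Stain wild-type sections to show the normal neuronal pattern and untreated knockout sections to show background. Score CA3 and the other neuronal layers separately from vessels.

5. If Wednesday's brains have blue vessels and blank neurons, wait for the later group before raising the dose or deciding that uptake failed.

6. Freeze spare tissue for a Western blot. Lysosomes trim the precursor by about 20 kDa, so a predominantly smaller band supports lysosomal delivery, although it cannot identify the cells responsible.

The evidence for this timing is thin and qualitative, and it does not establish when staining peaks or fades. Comparing your two groups will show which day works better in your hands.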